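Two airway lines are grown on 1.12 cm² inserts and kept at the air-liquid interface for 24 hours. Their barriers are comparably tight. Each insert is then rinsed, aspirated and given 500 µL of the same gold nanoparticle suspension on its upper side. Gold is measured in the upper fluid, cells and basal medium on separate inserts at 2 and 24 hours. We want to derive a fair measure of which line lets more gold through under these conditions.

The usual approach divides basal gold by applied gold and compares the lines. Its potential flaw is that particles must cross liquid before they cross cells, and the fraction reflects both stages. We can work out whether that matters here.

A volume V in µL spread over an area A in cm² has a depth h = 10V/A in µm. A dose D in ng/cm² mixed into it gives a concentration C = 10D/h in µg/mL. Equal doses therefore give equal concentrations and travel distances only when depths match.

When an aerosol lands on cultures left in air for a day, much of h can be liquid that the cells supplied. This can differ severalfold between lines, so the deeper culture may appear to transport slowly at first.

Here, however, that liquid was rinsed off and replaced with 500 µL. Both lines have h = 10 × 500 / 1.12, or about 4,500 µm. Even a residual film of a few tens of micrometres would change this by only around one percent. Concentration and distance are matched, so the usual comparison is sound, and no extra inserts are needed to measure depth.

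1. Calculate applied gold as suspension concentration multiplied by dosing volume.
2. Convert each blank-corrected reading to a mass, allowing for sample volume and dilution.
3. Add the apical, cellular and basal masses, and check that recovery is adequate and similar between lines.
4. Divide basal mass by applied mass for each insert.
5. Average the inserts within each independent experiment, and report the difference between lines at each time with a confidence interval.

The line with the higher fraction, if the difference is clear of its uncertainty, passes more gold at that time under this shared submerged exposure.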